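A tap that keeps turning Legiolert test wells brown looks like a stubborn source of Legionella. Other bacteria can give the same colour, however, and if one lives in that tap, every repeat sample repeats the mistake. Replication cannot establish identity when all the replicates depend on one indicator.

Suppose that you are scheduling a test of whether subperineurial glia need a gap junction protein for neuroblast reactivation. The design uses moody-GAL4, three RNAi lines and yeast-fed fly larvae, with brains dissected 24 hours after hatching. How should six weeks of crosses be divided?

Every cross uses one tool to define the cell type, so any unadvertised targets recur throughout, like the tap's other bacteria. Here they are known: moody-GAL4 labels most subperineurial glia and almost half of the neuropil glia. Three agreeing lines could therefore implicate the wrong subtype. Since labelled cells need not cause the phenotype, allow time for a functional test too.

1. Begin with a UAS-histone-RFP cross and Repo staining, matching age, diet and temperature.
2. Classify all glial nuclei in whole hemispheres by position and morphology, then record each subtype's labelled fraction.
3. Reserve the final round for knockdown with neuropil glia spared by a verified GAL80.
4. Name both populations in the conclusion unless that round separates them.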